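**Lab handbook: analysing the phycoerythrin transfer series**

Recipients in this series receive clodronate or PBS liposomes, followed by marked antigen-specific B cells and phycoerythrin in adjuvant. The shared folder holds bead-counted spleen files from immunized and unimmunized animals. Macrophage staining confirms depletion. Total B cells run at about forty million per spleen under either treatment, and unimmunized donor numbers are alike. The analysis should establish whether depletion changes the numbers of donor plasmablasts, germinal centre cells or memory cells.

A subset's count equals the size of the B cell pool multiplied by the subset's frequency within it. When clodronate shrinks that pool, as it can even with an eight-day gap before immunization, counts make general loss resemble poor priming. Each subset then needs dividing by total B cells. In this series both treatments have the same pool size, so use ordinary counts per spleen.

1. Gate live single cells and then B cells, taking in CD138-positive events with reduced CD19. A tight CD19 gate would discard plasmablasts.

2. Identify donor cells and apply the same three subset gates to both treatments. Moving gates between groups can create a difference.

3. Calculate cells per spleen as (subset events ÷ bead events) × beads added ÷ fraction of the spleen in the tube. The beads account for how much of each sample was acquired.

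4. Plot total lymphocytes, total B cells and unimmunized donor numbers by treatment. These panels show readers that the groups had comparable pools and engraftment.

5. Compare log-transformed subset counts, with experiment as a blocking factor. Logs put effects on a fold scale, and blocking accounts for variation between runs.

6. Work out each subset's percentage of all donor cells. A selective defect should shift this composition, while an evenly weakened response should leave it alone.

7. Show one point per mouse, and report fold changes with confidence intervals. A lower count here can be read as a smaller donor response, since there is no general B cell loss to explain it.

8. Look at the totals again whenever a cohort is added. Evidence on B cell loss after clodronate is sparse and inconsistent between labs, so each new batch needs its own check.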